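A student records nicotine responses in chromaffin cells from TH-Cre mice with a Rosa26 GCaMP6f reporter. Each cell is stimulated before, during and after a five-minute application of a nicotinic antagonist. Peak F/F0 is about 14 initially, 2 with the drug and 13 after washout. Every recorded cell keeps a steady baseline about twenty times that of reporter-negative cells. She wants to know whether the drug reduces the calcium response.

Question 1. When can a ratio of 2 beside a ratio of 14 be misleading in this mouse line?

It can mislead when the smaller value comes from a barely fluorescent cell. TH-Cre labeling can be uneven, and autofluorescence probably dominates F0 in weakly expressing cells, compressing their ratios despite normal kinetics.

Question 2. Could that account for her result?

No, it could not. Her cells rest far above the reporter-negative level, so GCaMP provides about 95% of F0. The large and small responses also come from the same cells, minutes apart, with unchanged baselines. A difference in expression cannot explain the fall or the recovery.

Question 3. How should she analyze the recordings?

She should use F/F0 as usual. For each cell, she subtracts 1 from each peak ratio and calculates inhibition as 1 minus the drug response divided by the initial response. Here that is 1 − 1/13, or about 92% of the fluorescence increase. She can summarize the paired values by mouse and conclude that the antagonist reversibly reduces the calcium response.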